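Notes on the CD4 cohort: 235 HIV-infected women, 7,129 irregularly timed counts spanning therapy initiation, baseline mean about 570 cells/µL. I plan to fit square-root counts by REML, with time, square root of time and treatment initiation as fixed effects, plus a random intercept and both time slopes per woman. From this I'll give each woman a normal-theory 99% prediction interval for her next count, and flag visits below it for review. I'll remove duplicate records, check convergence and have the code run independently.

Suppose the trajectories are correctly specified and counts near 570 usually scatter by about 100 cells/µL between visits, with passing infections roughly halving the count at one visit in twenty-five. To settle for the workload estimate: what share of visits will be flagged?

Consider a woman who arrives with a passing infection. Her CD4 cells have temporarily left the circulation, so the sample catches her well below her usual trajectory. Such visits form a separate lower tail that taking square roots won't remove. With 235 women, this matters little for confidence intervals on the fixed effects, but an interval for one future count gets no protection from averaging.

We can size it roughly. A count of 570 becomes 23.9 on the square-root scale, and ordinary scatter of 100 becomes a standard deviation of about 2.1. Halving the count gives 16.9, a drop of 7. Having that drop at 4% of visits raises the fitted residual standard deviation to about 2.5 and lowers the mean by about 0.3.

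The lower 99% limit is then about 23.6 minus 2.58 times 2.5, or 17.1, which is roughly 295 cells/µL. An infected visit centres on 285, so a little over half of those visits fall below it, contributing just over 2% of all visits. Ordinary visits add less than 0.1%. Uncertainty in each woman's trajectory widens the interval and trims the total somewhat.

Budget for about 2% of visits, roughly four times the nominal 0.5% below a two-sided 99% interval. That means around 140 reviews per 7,129 visits instead of 36, mostly for transient infections. If you need a true 0.5% rate, calibrate the threshold on empirical next-visit prediction errors, accepting that it will then miss most of those dips.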